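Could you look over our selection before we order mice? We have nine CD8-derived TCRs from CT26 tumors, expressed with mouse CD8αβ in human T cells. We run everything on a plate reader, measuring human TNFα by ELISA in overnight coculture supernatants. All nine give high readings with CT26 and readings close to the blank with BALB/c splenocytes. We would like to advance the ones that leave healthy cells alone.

Book a flow cytometer before choosing. Your ELISA measures a cytokine that self-reactive cells may barely make on splenocytes, even while they degranulate clearly. None of the nine is cleared yet.

1. Set up each candidate and several irrelevant TCRs with medium, CT26, and dye-marked fresh and cultured splenocytes.
2. Include anti-human CD107a from time zero to capture degranulation, which is now your lead measurement. Add brefeldin A with monensin at hour one.
3. At hour five, stain for intracellular TNFα too, and analyze live, dye-negative cells bearing mouse TCRβ and CD8.
4. Take the larger of the candidate's medium value and the matched irrelevant-TCR value as baseline. Flag any candidate that repeatedly exceeds it by three negative-control standard deviations on either marker, whatever its ELISA said. Retest borderline cases with class I blocked.
5. Dilute a known peptide onto splenocytes with its cognate TCR, keeping inhibitor-free wells for ELISA. The gap has thin support, so this shows where each of your own assays loses sensitivity.

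Advance double negatives provisionally if the controls work, remembering that spleen cannot represent every organ.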